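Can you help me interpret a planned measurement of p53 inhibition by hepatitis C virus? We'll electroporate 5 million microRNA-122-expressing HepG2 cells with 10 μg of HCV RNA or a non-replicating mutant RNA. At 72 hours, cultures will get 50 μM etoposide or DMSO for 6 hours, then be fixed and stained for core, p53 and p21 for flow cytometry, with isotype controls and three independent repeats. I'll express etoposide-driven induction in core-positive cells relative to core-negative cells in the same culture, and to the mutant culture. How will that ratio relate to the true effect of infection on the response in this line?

Let's follow a cell through the experiment. We shock it and load it with RNA, which can provoke both p53 and antiviral responses. It then has three days to recover, while the mutant RNA decays and the competent RNA replicates and produces core. To distort our ratio, electroporation stress would have to persist and differ between the groups. That acute stress should largely have passed, all groups received the pulse, and the DMSO samples show us any remaining baseline difference.

During those days, a core-negative neighbour may receive interferon from infected cells, or carry too little virus to stain. If it shared much of the inhibition, our within-culture comparison would understate the effect. As a rough illustration, if infection halves induction and a tenth of the negative gate is equally inhibited, we measure 0.53 instead of 0.50. A large bias needs widespread misclassification or a strong bystander response, and we would see either as a gap between core-negative cells and the mutant culture.

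Then our cell meets etoposide. DNA breaks form, p53 accumulates over the first few hours, and p21 follows. Could the strongest responders die or lose their core signal before we fix them? That would require substantial, selective loss within six hours. HepG2 cells generally take longer to die from this treatment, and existing core should persist over that interval. We should therefore be fixing cells that are still infected and still responding.

So we should expect the ratio to be a reasonable estimate of the true effect in this line at this time, without a large built-in bias. We calculate induction for each population against its matching DMSO gate. If HCV inhibits the response, core-positive cells will give ratios below one against both references, with core-negative and mutant cells responding similarly. Should those references differ, the mutant comparison is the better measure of the overall effect.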